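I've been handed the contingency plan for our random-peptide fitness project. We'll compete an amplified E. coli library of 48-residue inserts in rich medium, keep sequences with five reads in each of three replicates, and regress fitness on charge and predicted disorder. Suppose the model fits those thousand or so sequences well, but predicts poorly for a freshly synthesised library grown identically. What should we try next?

The tempting moves are a stricter read filter or a richer model. But a fit that fails to travel makes me ask how many separate examples it learned from, especially when the examples were bred from a common stock. If many are lightly altered copies of one, a model can score well just by accommodating that one. Fresh examples then give it no such help.

Amplification could leave us with a large family of peptides sharing almost the same charge, disorder and fitness. That clump could set the slopes and make them seem certain. We might then blame the new library for contradicting a rule that was never general. Raising the threshold or adding replicates wouldn't reliably help, since these variants are real and can be abundant. A more flexible model might simply memorise them better.

My first move will therefore be to cluster both libraries, and ideally to do so before any fitting. I'll count residue mismatches for all pairs, flanks too, and form single-linkage families at a cutoff within a stable range. After listing their sizes, I'll refit with family as a random effect. For R², I'll reduce each family to a mean weighted by 1/SE², carrying the summed weight. Finally I'll repeat the fit using each family's most precise member alone. If relatives drove the original slopes, those slopes should weaken or change, and I'll report the family-level results.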